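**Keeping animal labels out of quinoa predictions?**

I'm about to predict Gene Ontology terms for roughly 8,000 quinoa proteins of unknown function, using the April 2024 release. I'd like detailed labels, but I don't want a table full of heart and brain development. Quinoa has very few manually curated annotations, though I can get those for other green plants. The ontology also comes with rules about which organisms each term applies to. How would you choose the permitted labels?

**Best answer:** The usual first move is to delete every term banned in green plants, descendants included. In your release, that also deletes curated plant functions. Arabidopsis root genes lose epidermal cell fate specification, which hangs beneath the banned epidermis development. Your predictor could never return that label.

Export the proposed deletions with and without "regulates" links, and intersect each export with curated annotations from all green plants. For a handful of hits, read the papers. Switch to a plant term where one fits, spare terms with sound support, and drop unsupported annotations. Then prune. For many valid hits, permit the curated terms, the plant-only terms and all their ancestors instead.

**Comment:** How much can I trust that second route, and what if it gives me a bad list?

**Reply:** It is usable, but hasn't been shown to outperform pruning with exceptions. In plants it lets in circulatory system development and leaves out seed dehydration. Look for both kinds of mistake, then try hiding animal ancestors and adding omissions by hand. If those untried repairs disappoint, use pruning with reviewed exceptions.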